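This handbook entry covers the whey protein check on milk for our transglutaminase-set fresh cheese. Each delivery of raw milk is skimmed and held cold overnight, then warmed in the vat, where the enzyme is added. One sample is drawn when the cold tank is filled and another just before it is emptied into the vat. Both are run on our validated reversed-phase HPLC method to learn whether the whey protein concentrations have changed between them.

A peak measures one protein only when nothing else elutes with it. Once transglutaminase has acted, whey peaks can grow despite monomer loss, probably through overlap with cross-linked products. Both of these samples precede enzyme addition, so the ordinary reading applies.

1. Convert areas to concentrations with the usual standards, because the validation covers untreated milk.
2. Divide the later concentration by the earlier one, since this gives the fraction remaining.
3. Report that fraction with its repeatability, so that noise is not mistaken for change. No confirmatory gel is needed.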